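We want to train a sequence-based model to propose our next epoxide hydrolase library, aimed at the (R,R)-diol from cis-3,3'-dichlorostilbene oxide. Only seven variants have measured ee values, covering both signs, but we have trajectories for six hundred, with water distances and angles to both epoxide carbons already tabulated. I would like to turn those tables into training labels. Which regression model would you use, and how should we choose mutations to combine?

The customary label is a ratio of near-attack conformations, but for a diaryl epoxide its sign can be essentially random, however thorough the sampling. Selectivity seems to arise from clashes and ring conjugation late in bond formation, which these trajectories omit. Any regressor would learn the faulty labels, so replace them first.

1. For your seven measured variants, build hydrogen-capped pocket clusters of 300–350 atoms, including substrate, water and appropriately protonated catalytic residues. Anchor selected boundary atoms.
2. Find the reactant complex and both transition states with B3LYP-D3(BJ)/6-31G(d,p). Correct 6-311+G(2d,2p) single points with zero-point and SMD (dielectric 4) terms from the smaller basis.
3. Use ΔΔE = E(unwanted) − E(wanted) as the label, and compare it with 2RT·artanh(ee), taking ee as a signed fraction. Demand correct reversals, since the method's track record is short.
4. Extend to as many diverse variants as you can afford, without filtering on counts.

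Fit something simple, such as ridge regression, allowing for label errors of several kJ/mol. Recalculate gaps and barriers for proposed combinations before building the library.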